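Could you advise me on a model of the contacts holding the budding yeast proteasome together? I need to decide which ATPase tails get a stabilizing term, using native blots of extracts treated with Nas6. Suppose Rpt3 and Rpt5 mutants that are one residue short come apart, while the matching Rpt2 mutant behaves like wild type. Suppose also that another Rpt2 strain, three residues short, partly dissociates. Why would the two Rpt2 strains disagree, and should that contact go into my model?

That pattern is known in budding yeast. Rpt2 lacking only its last residue can resist Nas6 as well as wild type does, whereas removing its whole three-residue HbYX motif reveals dissociation, though less than for Rpt3 or Rpt5. A model built on the one-residue series would omit a real contact.

Nas6 sensitivity reflects a weakened interface between the regulatory and core particles. Why the smaller Rpt2 deletion escapes notice is unsettled. The remaining tyrosine may still hold the tail in its pocket, or the defect may be too slight to detect. Your blots would not distinguish these, so don't assign the tyrosine a binding term from them.

I would gather the model's inputs this way.

1. Use full motif deletions for all three tails. Each leaves enough 26S to assay in budding yeast.
2. Extract these, wild type and the one-residue Rpt2 mutant in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP.
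3. Compare them at 0, 1 and 10 μM Nas6, with Rpt5 serving as the known sensitive control.
4. Include ATPγS added ahead of Nas6, which almost eliminates dissociation. Use Rpn14 as the negative control protein, because Hsm3 splits wild type too.
5. Immunoblot 4% native gels, as peptidase activity can underreport assembled complexes.
6. Judge each strain against its own untreated lane. Rpt3 mutants already contain free particles, which you must not credit to Nas6.

If only the full Rpt2 deletion responds, take your input from it. If both respond, either demonstrates the contribution at the effective dose. Should neither respond while Rpt5 does, measure affinity or gating before discarding the contact.

With the pattern you describe, keep Rpt2 in the model as a stabilizing contact whose loss has a smaller effect in this assay.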